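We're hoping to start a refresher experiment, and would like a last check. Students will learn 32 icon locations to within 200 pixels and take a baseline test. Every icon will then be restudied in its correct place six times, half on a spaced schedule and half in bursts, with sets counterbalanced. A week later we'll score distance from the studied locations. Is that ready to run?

Unequal exposure is the usual objection, but both schedules give six viewings. Your wide acceptance zone does bring another issue to mind: people trained that way keep their own slightly misplaced locations. A cue that gives no position probably preserves those, and distance from the target can then conceal its benefit.

For that to happen, however, the personal version must go uncorrected between tests. Your students see every right answer again, so moving away from a baseline placement may be exactly the learning you hope for. The studied location is the proper reference. Go ahead, and compare mean error between the two schedules within each student.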